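Dear student,

An anatomist might assume that tracer injected into a descending pathway marks every cortical neuron projecting to the lower brain. In young mice, small injections miss the earliest-born group. Those cells get assigned to the class projecting within the forebrain, which can reverse the apparent birth order. A tool trusted to reach everyone can skip a whole subgroup.

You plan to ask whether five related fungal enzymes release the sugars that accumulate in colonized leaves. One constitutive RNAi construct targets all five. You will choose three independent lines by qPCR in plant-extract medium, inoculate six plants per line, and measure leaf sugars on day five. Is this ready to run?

Your plan also trusts a tool's reach where it hasn't been measured, and whatever a tool misses carries on unnoticed. Your overlooked neurons would be genes still active in the leaf. They could keep releasing sugar, and you would wrongly acquit the family. Your gap, though, depends on growth conditions, so the remedy lies in where you measure.

Genes silenced in culture can escape in the host, or even exceed wild-type levels, despite a constitutive promoter. Before choosing, inoculate leaves with all candidates, wild type and an empty-vector control, using at least three biological replicates. Harvest early and on day five, measure each target against fungus-specific references, and rank the lines gene by gene on those leaf values.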